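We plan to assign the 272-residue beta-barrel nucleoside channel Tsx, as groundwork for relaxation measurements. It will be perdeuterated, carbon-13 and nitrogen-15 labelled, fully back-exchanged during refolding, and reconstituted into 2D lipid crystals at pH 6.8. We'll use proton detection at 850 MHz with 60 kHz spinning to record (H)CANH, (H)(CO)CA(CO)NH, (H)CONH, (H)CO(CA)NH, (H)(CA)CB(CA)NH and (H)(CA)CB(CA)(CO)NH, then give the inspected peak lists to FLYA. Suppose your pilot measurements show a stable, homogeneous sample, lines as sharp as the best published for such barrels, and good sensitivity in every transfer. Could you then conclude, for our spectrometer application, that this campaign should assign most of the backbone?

The six experiments form three pairs that link amides through CA, CO and CB shifts. Assignment requires each amide to be both detectable and distinguishable enough for its carbon shifts to be grouped correctly. Full back-exchange removes the risk of a barrel core left deuterated, and the stipulated pilot disposes of sample decay and generally inefficient transfers.

However, the pilot describes only residues that give signals. Loops that move enough to weaken cross-polarisation can be absent while the remaining spectrum looks excellent. The fraction affected in Tsx is unknown. Missing loops alone might still leave a majority assignable, so the decision depends on resolving the rest.

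The best lines for a membrane barrel are not equivalent to those of the small microcrystalline proteins on which this suite works readily. From approximate recollection, barrel amide proton widths under these conditions are 100 to 200 Hz, or 0.12 to 0.24 ppm. Taking 0.15 ppm for protons and 1 ppm for nitrogen, a populated region of 2.5 by 25 ppm holds about 400 resolution elements. With 200 visible amides spread randomly, roughly 40% would share an element, and real shifts cluster more than that.

The carbon dimension will separate many of these peaks, but the six spectra are joined through their common proton and nitrogen coordinates. Where those coincide, it becomes uncertain which CA, CB and CO belong together. Repeated residue types in similar strand conformations then offer several possible neighbours, while prolines and missing residues shorten the fragments available for placement. FLYA can resolve some ambiguity globally, but neither it nor inspection can supply absent connections.

Even an ideal pilot therefore leaves a substantial risk that much of the backbone stays unassigned, and does not justify the proposed claim. The application should present these spectra as a first stage yielding partial assignments, and budget for four-dimensional amide-to-amide correlations and residue-selectively labelled samples to extend them.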